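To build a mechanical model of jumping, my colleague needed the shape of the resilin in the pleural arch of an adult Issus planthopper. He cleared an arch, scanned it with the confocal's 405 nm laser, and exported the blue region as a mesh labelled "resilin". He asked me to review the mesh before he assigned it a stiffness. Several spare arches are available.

The mesh probably includes stiff chitinous cuticle, which also glows blue at 405 nm, so the model would treat hard skeleton as rubber. Rebuild it from a stained arch. Soak a spare overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, then clear it. Make the resilin mesh from the dye signal (488 nm excitation, 520–580 nm emission). Make the cuticle mesh from whatever else fluoresces at 410–465 nm under 405 nm excitation. Because the dye can bind other materials, compare its outline with a wide-field ultraviolet photograph taken beforehand.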